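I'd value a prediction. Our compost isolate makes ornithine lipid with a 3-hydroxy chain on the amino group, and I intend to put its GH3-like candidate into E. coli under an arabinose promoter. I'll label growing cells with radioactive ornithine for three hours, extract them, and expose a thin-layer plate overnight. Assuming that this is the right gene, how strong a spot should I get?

You may get no spot at all. Your experiment moves an enzyme away from the metabolism that normally feeds it, and in any such transplant the signal reflects the new host's supplies as well as the enzyme's ability. You are adding ornithine, but leaving the fatty acid to E. coli. The free form is probably scarce there, although that hasn't been proved to be the obstacle. What is known, on thin evidence, is that an active enzyme of this family can leave no trace in cells. A blank plate would tempt you to reject a correct assignment.

For a result you can interpret, assay a crude lysate first. Use 100 µL of extract, at about 1.5 mg/mL protein, in a 200 µL reaction containing 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 35 µM labelled ornithine and free fatty acid sonicated with Triton X-100. Allow 30–60 minutes at 30°C, and include empty-vector extract.

Don't let your lipid's structure dictate the only acid you try. Run one reaction with palmitate and another with the expected 3-hydroxy acid. Homologues may differ, but be prepared for a strong spot from palmitate and a barely visible one from the acid that seems more natural.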